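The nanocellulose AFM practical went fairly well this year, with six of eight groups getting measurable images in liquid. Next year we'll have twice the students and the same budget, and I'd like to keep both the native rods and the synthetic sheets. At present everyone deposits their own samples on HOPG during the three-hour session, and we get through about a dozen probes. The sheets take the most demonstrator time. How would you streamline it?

I'd move the sheets to mica and have a demonstrator prepare them beforehand. On HOPG, cello-oligomer sheets can appear as soft, round patches that track poorly despite a plausible height, which may be what eats demonstrator time. Students can still deposit their own rods on HOPG, which you can recleave and reuse.

Your sheets may behave differently, so compare both supports before term, and fix a loading that puts several isolated sheets in any 5 micron scan. Start with 60 µL at 4 mg/mL on 1 cm² of freshly cleaved mica, air-dried for 16 hours. Next morning, rinse with water and rehydrate in 50 mM sodium acetate, pH 5.0. Prepare one sample per instrument plus two spares, and keep them under liquid in a humid box.

Run sixteen groups in two staggered streams, each getting about 90 minutes at the microscope and 90 for preparation and analysis. The first stream can start on the prepared sheets while the second deposits rods and analyses this year's rod images. Swap staff-made rods in for the first stream's scan, and have them deposit rods afterwards for the next class if timing allows. If instrument time is plentiful, simply repeating the session is easier.

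To stay near a dozen probes, have demonstrators mount and align them, load saved settings and keep each probe in use until the images deteriorate. Check each group's first approach, when tips are easily lost.

Finally, set a rescue rule: after fifteen minutes without an image, a group gets a proven sample, with saved data as the last resort.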